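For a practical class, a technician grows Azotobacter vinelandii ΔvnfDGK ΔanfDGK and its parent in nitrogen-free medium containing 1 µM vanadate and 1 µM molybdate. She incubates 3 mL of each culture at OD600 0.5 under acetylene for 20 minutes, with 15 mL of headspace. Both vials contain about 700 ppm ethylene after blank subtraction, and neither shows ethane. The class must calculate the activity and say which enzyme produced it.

Question 1. When would this mutant's activity be difficult to assign, and does that apply here?

The difficulty arises after rigorous Mo depletion with vanadate present, when the mutant accumulates NifDK that may carry the vanadium cofactor. These cultures received 1 µM molybdate, which is ample. Their NifDK can obtain its normal cofactor, and Mo represses the alternative systems, so the ordinary interpretation applies.

Question 2. What is the activity of each culture?

At room temperature, ethylene in nmol is approximately ppm × headspace mL / 25. Each vial therefore holds 700 × 15 / 25, or 420 nmol. Dividing by 20 minutes, 3 mL and an OD600 of 0.5 gives 14 nmol/min/mL at OD600 1, a normal value for Mo-replete cells.

Question 3. Which enzyme should the class name?

They should name conventional Mo nitrogenase in both strains. Deleting enzymes that the parent is not using should leave its rate unchanged, and undetectable ethane fits that reading. They can report the result without cofactor analysis or further metal controls.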